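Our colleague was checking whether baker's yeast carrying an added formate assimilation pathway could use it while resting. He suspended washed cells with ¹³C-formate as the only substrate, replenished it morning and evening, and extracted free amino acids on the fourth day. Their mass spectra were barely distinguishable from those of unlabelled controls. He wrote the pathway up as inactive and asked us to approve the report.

The natural next move is to feed for even longer, but that could weaken the signal further. Free amino acids are continually replaced. With only one NADH available per formate oxidised, the cells probably run short of the energy assimilation needs, and carbon from old biomass then dilutes any label acquired. His result cannot distinguish an inactive pathway from one that worked on the first day.

We recommend repeating the experiment with the main extraction at about 24 hours. He should measure formate at every feed and divide the concentration lost since the preceding top-up by the interval and cell density. If that rate collapses earlier, he should extract then. Adding formate on schedule does not show that it is being used.

He should look first at serine and methionine, requiring their unlabelled fraction to fall below the controls by more than measurement error and replicate scatter.

This schedule is borrowed from Komagataella phaffii and is only lightly tested even there. Samples at 2 and 72 hours would help show whether his yeast follows it.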